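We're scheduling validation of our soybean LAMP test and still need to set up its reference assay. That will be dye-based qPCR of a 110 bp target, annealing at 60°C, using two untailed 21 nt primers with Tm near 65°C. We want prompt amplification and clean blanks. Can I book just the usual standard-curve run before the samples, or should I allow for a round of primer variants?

Those lengths and melting temperatures raise the question of whether anything has to fold back on itself. Segments that do are probably more stable than a two-strand calculation says, and may carry troublesome spare bases. In LAMP, F1c and B1c often work better cut to 12-17 nt, which justifies scheduling a screen.

Your reference primers, however, must each bind a separate template strand. That is exactly what the calculation describes, and a Tm a few degrees above the annealing temperature is appropriate.

Book the usual run. Use a tenfold dilution series in triplicate, no-template controls and a melt curve. If efficiency is about 90-110%, with one product and clean controls, go straight on to your samples.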